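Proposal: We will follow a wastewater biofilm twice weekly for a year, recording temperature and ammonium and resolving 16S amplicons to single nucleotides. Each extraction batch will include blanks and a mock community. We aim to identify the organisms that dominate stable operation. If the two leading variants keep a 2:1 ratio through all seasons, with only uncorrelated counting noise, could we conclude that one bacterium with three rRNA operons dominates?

Review: Reagent contamination can yield a persistent pair of sequences, but your blanks would expose it.

The weak step is going from a fixed proportion to a single owner. Being built into the same object is one way to stay in proportion. Being held there by a common supply or mutual need is another, and the two can leave indistinguishable records.

Among oral bacteria, unrelated genera can look like gene copies in this way, probably because of shared habitat or dependence. I can only suspect the same of your biofilm, but neighbours there do consume one another's products. You could describe a two-member consortium as one bacterium and overlook half of what keeps the reactor working. A ratio near whole numbers could be coincidence.

Even a perfectly flat, memoryless ratio would only nominate this pair, and seasonal drift would not have excluded a shared cell. Classify both sequences against a wastewater reference, calculate their mutual identity, and search each against whole genomes of both taxa and their relatives. If they fit different taxa, with cross-matches far worse than the 1% or so usual among copies, report two organisms. If one genome has both exactly at separate loci, merge them and check that its copy ratio is 2:1.

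Genome coverage may be poorer here than in the mouth, and assemblies often collapse rRNA operons. Taxonomy can still separate a distant pair, but keep any merge provisional, and present both interpretations for close variants that no genome unites.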